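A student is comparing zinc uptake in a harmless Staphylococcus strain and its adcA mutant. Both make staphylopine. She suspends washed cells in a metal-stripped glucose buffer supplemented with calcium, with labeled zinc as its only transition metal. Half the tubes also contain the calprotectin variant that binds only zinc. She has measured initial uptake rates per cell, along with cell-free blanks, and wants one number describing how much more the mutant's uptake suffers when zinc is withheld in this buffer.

Simply dividing the mutant's rate by the parent's in the treated tubes would confuse any baseline difference with the effect of withholding zinc. The correction follows from how a reading arises.

Each reading is background plus cellular uptake, so subtract the blank first. Without protein, a strain takes up zinc at its own rate, v. With protein, it retains a fraction R, giving vR. Dividing cancels v:

R = (rate with protein)/(rate without).

Equally affected strains have equal R, so the mutant's additional fractional loss is:

D = 1 − R(mutant)/R(parent).

Could another factor hide inside R? In growth medium, it could. The zinc-only variant leaves manganese and iron free, and these appear to hinder metallophore-mediated zinc uptake, exaggerating reliance on AdcA. That is why an importer's contribution against native calprotectin is measured with wild-type protein.

Here, however, zinc is the buffer's only transition metal. The disabled site has no manganese or iron to leave free, so no interference term is needed. She should keep the variant, calculate D for each independent cell preparation, and report its mean and spread at that protein concentration.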